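A domain swap in the fly guidance receptor Robo3 is intended to test whether the receptor must be cut to signal. In cultured cells, cutting continues, but binding to a partner that boosts surface levels disappears. Poor signalling could therefore suggest a need for cleavage that was never tested.

Likewise, a mutation used to stop proofreading in enzymes that attach isoleucine to transfer RNA can also slow attachment. Nobody knows why, but the slowdown can be mistaken for an effect of lost proofreading. In each case, the tool's name lists only its intended effect.

**Exercise**

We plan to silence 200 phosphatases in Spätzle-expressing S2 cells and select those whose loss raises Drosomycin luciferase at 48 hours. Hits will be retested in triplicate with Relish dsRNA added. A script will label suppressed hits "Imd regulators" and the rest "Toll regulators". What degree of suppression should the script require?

**Solution**

Any cutoff presumes that the second intervention is selective. If it disables two functions, both losses are recorded under one heading. Relish knockdown matches the swap or mutation, Imd signalling is the intended casualty, and Toll-driven transcription matches partner binding or attachment. Real Toll regulators could thus be labelled Imd in every replicate.

Spätzle-induced Drosomycin activity can require both Relish and Dorsal while upstream Imd components are dispensable, in which case no cutoff will help. Because results differ among laboratories, first test these knockdowns singly in your stock.

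Unlike Robo3, this problem needs no protein redesign, since other targets exist upstream. Co-silence each hit with MyD88 and, separately, with Imd. Validate the Imd dsRNA on an Attacin A reporter stimulated with heat-killed E. coli. Express normalised activity as a percentage of induced GFP dsRNA wells, and set cutoffs from your calibration. Have the script report which adaptor each increase requires, without claiming that the phosphatase acts upstream of it.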